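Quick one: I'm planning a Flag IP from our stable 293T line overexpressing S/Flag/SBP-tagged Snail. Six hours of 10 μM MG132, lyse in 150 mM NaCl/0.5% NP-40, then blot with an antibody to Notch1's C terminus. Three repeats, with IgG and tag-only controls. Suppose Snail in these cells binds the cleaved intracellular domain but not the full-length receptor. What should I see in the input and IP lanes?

You should see both large and processed Notch1 in the input, but only a band at roughly 110 kDa, the intracellular domain (NICD), in the Flag-Snail IP. The full-length band at roughly 300 kDa should be absent from that IP, and the IgG and tag-only IPs should show neither.

Your antibody sees every form that retains the C terminus. In the input, that means the uncleaved precursor near 300 kDa and a usually stronger band around 120 kDa. The latter is mostly the transmembrane subunit made by furin cleavage, with NICD running just beneath it or merging with it. The tag-only input should look broadly similar. The IP selects the form that Snail binds, so its band should line up with the lower edge of that input signal.

The thing I'd wonder about is whether there is enough endogenous NICD to see, since it is scarce and short-lived. Your conditions work in your favour, though. Both NICD and Snail are degraded by the proteasome, so six hours of MG132 lets them accumulate, the bait is overexpressed, and the IP concentrates the complex from far more lysate than you load as input. The band may be modest, and it can be visible in the IP even when you can't distinguish NICD in the input. Lysis in 150 mM NaCl with 0.5% NP-40 is a standard, mild way to recover such complexes, and the antibody heavy and light chains, at about 50 and 25 kDa, run well clear of it.

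Use a low-percentage or gradient gel and transfer long enough to see the 300 kDa band in the input, because that is what makes its absence from the IP meaningful. A Flag reblot should show tagged Snail at roughly 40 kDa, strongly enriched in the Flag IP.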